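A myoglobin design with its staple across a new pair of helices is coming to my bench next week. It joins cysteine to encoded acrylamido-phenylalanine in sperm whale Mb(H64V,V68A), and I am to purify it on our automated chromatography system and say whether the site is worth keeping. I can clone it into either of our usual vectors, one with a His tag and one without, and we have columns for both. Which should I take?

The oligomer bands in a stapled myoglobin sample can reflect the purification as well as the site. Chains with an unreacted electrophile and a free cysteine can join each other, and the tagged nickel route can give more of these products. The support is only qualitative and the cause is unsettled, so with our nickel program it is a risk rather than a certainty. Still, a ladder would leave me unable to judge the design, and myoglobin needs no tag.

I can load a lysate made in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, onto SP Sepharose and program a 60-minute linear gradient to 500 mM NaCl at 1 mL/min. After concentrating on a 10 kDa filter, I will hold the protein overnight near pH 8.5 and exchange it into 50 mM potassium phosphate, pH 7.0.

This staple leaves the mass unchanged, so I will use iodoacetamide, which adds 57 Da to unreacted cysteine. I also need a gel to see dimers. I am taking the untagged vector.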